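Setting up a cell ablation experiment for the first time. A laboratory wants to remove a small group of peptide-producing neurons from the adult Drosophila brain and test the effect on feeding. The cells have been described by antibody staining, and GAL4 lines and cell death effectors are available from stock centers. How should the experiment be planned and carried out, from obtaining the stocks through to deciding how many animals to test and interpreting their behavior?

I would kill the cells with UAS-rpr plus UAS-hid, confirm the loss by staining, and compare feeding with both parental controls. Allow two to three months.

1. Order two independent GAL4 lines if possible, the effectors, UAS-mCD8::GFP and tub-GAL80ts. Quarantine them for mites, and ideally backcross for five generations, because background affects feeding.

2. Cross each driver to GFP and co-stain for the peptide. Count how many of your target cells carry GFP in the sex you will test, because a driver may reproduce only part of the peptide's pattern, labeling one region brightly and missing another. If your cells are rarely labeled, change drivers. Check the ventral nerve cord and gut too, since cells there may also die.

3. Cross about ten effector virgins to five driver males at 25°C. For controls, cross each parent to the background strain.

4. For adult-only ablation, include GAL80ts, rear at 18°C, and shift adults to 30°C for about a week. Treat controls identically and test everyone after a day or two at 25°C. Adult neurons can resist killing, so Kir2.1 silencing is a useful fallback.

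5. Count surviving cells in about ten brains per genotype. Include GFP if you can, because lost peptide staining alone does not prove death.

6. Match age, sex, mating status and time of day, and allow two days after CO2. Use the CAFE assay with 5% sucrose for daily intake, including fly-free evaporation controls. For hunger-driven meals, offer blue-dyed food for 15 minutes after 18 to 24 hours of starvation with water.

7. Estimate variability in a pilot, then fix the sample size. Detecting a difference of one standard deviation with 80% power takes about 17 replicates per genotype, so 20 across three independent crosses is a sensible start. When flies feed in groups, each vial is one replicate.

8. Score blind and use ANOVA with planned comparisons, requiring a difference from both controls. Check climbing and body size, since sick or small flies eat less.

A positive result implicates the neurons the driver reaches, while peptide RNAi tests the peptide itself. A negative result is informative only if the cells are really gone.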